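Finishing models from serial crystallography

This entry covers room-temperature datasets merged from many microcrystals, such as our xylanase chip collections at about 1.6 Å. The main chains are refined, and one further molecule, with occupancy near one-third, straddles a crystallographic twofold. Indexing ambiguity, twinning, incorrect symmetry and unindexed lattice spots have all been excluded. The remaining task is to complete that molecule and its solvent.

Most people first reduce the map contour, but this leaves the molecule mixed with its symmetry partner. Use a temporary supercell.

1. Triple an axis that accommodates both orientations and an empty site under the same space group, so nothing collides.
2. Enter ordered chains three times by translation and the extra molecule once, all fully occupied, to preserve the average structure.
3. Multiply the corresponding index by three in REINDEX, so data and model match.
4. Keep existing free-R flags and add flags for every unmeasured reflection. This matters most, because REFMAC5 then fills the missing map terms, and only those terms distinguish the overlapping molecules.
5. Rebuild the extra molecule and one set of ordered chains. Regenerate the others and apply NCS restraints each round, because the data cannot support differences between them.
6. Validate stereochemistry throughout, since most map terms now come from the model.
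7. Restore the measured cell without duplicates, set the molecule and its solvent to 0.33, and refine once against the original data. Deposit this version, which represents the crystal.

Supporting evidence is slight, and poorer resolutions and other occupancies are untested, so examine the final R-free and residual density.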